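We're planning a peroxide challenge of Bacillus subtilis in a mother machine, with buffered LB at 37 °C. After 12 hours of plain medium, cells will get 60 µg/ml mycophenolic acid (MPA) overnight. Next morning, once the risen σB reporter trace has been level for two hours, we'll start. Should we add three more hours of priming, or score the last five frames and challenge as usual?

People often worry about leftover stationary-phase stress, but 12 hours of growth deals with that. Scoring just before a challenge can also catch a slow process unfinished, making capable cells look unresponsive. Prion-infected brain slices from normal mice similarly appear spared when examined on a timetable adapted from faster slices.

For that to happen, a deadline must fall before the response develops. You have no such deadline, since the plateau itself is your cue.

Go ahead as usual. MPA needs about 190 minutes to reach half-maximum and then stays high, unlike 40 µM CCCP, which takes about 20 minutes and subsides. Overnight priming supplies the necessary hours. Average those five frames, subtract each lineage's pre-stress baseline, and deliver the peroxide.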